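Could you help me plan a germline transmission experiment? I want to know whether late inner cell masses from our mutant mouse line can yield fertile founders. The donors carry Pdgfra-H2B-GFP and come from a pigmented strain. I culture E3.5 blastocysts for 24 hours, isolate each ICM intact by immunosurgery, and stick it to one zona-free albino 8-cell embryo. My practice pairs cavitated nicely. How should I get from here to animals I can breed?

Your breeding test needs live pups, and those depend on placing each ICM's primitive endoderm face against the host blastomeres. Endoderm left facing outward stays on the surface where trophectoderm belongs. Such embryos cavitate and can implant, but fail before term, so random pairing could make your mutation look harmful.

1. Find the GFP-positive layer under a fluorescence stereomicroscope.
2. Put the ICM and host, apart, in M2 with 300 µg/ml phytohaemagglutinin.
3. Turn the green face towards the host and nudge them together until they adhere.
4. Rinse in M2, culture individually in KSOM under oil, and recheck orientation in the well.
5. Grow a pilot batch for 48 hours. Surface GFP indicates failure, and CDX2 staining should show continuous trophectoderm enclosing all donor cells.
6. Once the pilot passes, transfer new pairs at about 24 hours into the oviducts of day-one pseudopregnant females.

Even with correct orientation, expect only a minority of transferred embryos to reach term. Breed coat-colour chimaeras to albino mates, alongside chimaeras from wild-type donors, because birth alone does not establish germline contribution.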